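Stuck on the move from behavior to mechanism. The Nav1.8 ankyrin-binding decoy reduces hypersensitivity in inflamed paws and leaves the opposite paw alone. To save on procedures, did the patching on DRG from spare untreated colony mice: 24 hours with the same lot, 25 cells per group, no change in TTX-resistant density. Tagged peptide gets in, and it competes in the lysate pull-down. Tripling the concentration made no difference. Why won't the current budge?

Most likely you patched neurons that lack the state the decoy acts on, as the unaffected opposite paw suggests. Sensitization probably drives extra Nav1.8 to the surface, where ankyrin holds it, so resting neurons have little to lose at any dose.

1. Sensitize your colony cultures. After 24 hours with decoy or scrambled, give 250 µM 8-Br-cAMP for 30 minutes at 37°C and patch immediately. Confirm that it raises current in scrambled controls, since this embryonic protocol may need adjusting for adults.
2. Link this to behavior by patching L3 to L5 neurons from inflamed mice, ideally retrogradely labeled from the paw, with contralateral controls and decoy versus scrambled. Record within a day, before the phenotype fades. To spare procedures, use ganglia from behavioral controls.
3. If somatic current rises but resists the decoy, it may act in axons or terminals. Check nerve Nav1.8 staining or skin-nerve recordings.
4. If those are negative too, suspect another target, and test a nonbinding mutant behaviorally.

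Keep your naive data, which may become the selectivity control.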